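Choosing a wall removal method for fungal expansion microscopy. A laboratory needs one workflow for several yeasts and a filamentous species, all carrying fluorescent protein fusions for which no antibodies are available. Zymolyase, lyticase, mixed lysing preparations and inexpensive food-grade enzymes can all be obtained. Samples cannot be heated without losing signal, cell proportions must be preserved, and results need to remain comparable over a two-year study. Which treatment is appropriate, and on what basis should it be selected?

Use a mixed enzyme preparation containing glucanase and chitinase activities, applied after fixation and bought as one lot for the whole study. A Trichoderma-derived preparation is a good starting point, and a food-grade version such as Lallzyme MMX is a sound choice if it passes validation. Zymolyase and lyticase work well on many budding yeasts, but can leave the chitin and alpha-glucan that restrain hyphae and fission yeasts.

Fix in 3 to 4% formaldehyde for 15 to 30 minutes. Start with 10 mg/mL lysing preparation, or 30 to 100 mg/mL food-grade powder, in 1.2 M sorbitol near pH 6 at room temperature, sampling at 15, 30, 60 and 120 minutes. Keep the cocktail common and vary the time by species. Add Zymolyase if a yeast resists, or chitinase if hyphae do, and use young germlings where possible. Assess fluorescence back at neutral pH, since acid dims many fluorescent proteins.

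Select on the expanded result. Loss of calcofluor staining is a useful screen, but cell length, cell width and nuclear diameter should all scale within roughly 10% of the gel, ideally measured in the same cells. Inspect septa and bud necks, which tend to resist longest. Among treatments that pass in every species, choose the one retaining most fluorescence, because crude enzymes contain proteases. Price should only break a tie.

Follow with Acryloyl-X anchoring, gelation and the shortest room-temperature proteinase K digestion that gives even expansion, avoiding heat denaturation altogether. When proteinase K is minimal, Lallzyme's proteases appear to help homogenize fission yeast, so inhibiting them can spoil expansion. Other fungi may differ, so check expansion before adopting any inhibitor. Protect the signal instead by omitting detergent before wall digestion and trying 0.05% fresh glutathione in the gel to scavenge radicals. If no cocktail suits every species, use separate wall treatments, retitrate proteinase K for each and keep the other steps identical.

For comparability, store the powder dry, freeze single-use aliquots, dose proteinase K by measured activity and include a reference strain in every run. Reserve enough enzyme to test any replacement lot alongside it.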